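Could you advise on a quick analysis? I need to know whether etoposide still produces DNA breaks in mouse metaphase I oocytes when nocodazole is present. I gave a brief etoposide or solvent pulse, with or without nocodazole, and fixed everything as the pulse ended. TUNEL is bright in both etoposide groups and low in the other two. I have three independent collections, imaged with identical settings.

You can read these intensities in the ordinary way. TUNEL becomes misleading when damaged oocytes spend a recovery period without microtubules, because their bivalents become disorganised and remaining breaks probably escape labelling. Yours were fixed as the pulse ended, when TUNEL still responds to damage in nocodazole.

Subtract background, average the oocytes within each collection, and compare each etoposide group with its matching control, treating collections as replicates. Report both increases with confidence intervals. A consistent rise in nocodazole shows that etoposide still produces breaks there.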